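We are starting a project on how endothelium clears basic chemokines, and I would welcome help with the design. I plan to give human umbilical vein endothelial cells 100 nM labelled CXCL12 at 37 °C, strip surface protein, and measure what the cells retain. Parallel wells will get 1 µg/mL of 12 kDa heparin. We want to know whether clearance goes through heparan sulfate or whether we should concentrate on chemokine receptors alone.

Make removal of heparan sulfate your deciding experiment. Treat cells with mixed heparinases I–III at 0.1 U/mL for 1 h at 37 °C, wash, and compare their uptake with that of untreated cells. Use heparin-free medium, remembering that endothelial growth supplements often contain heparin.

Your single competition condition could hide a real requirement. In CHO cells at 37 °C, a cationic protein that relies on heparan sulfate is blocked by abundant long-chain heparin, yet shows up to fivefold higher measured uptake when heparin is scarce. Scarce heparin inhibits another cationic peptide. Neither pattern can be assumed for CXCL12 on endothelium, even at a matching ratio.

For competition, start with 0, 0.05, 0.15, 0.4 and 1.2 µg/mL, which covers about 25 down to 1 chemokine per chain. Since absolute dose may be what counts, continue to 10 and 100 µg/mL if nothing inhibits. Choose an inhibiting dose as the control, and locate any extra signal by confocal imaging with surface quenching.

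If heparinases reduce uptake, keep heparan sulfate in your clearance model regardless of the heparin wells.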